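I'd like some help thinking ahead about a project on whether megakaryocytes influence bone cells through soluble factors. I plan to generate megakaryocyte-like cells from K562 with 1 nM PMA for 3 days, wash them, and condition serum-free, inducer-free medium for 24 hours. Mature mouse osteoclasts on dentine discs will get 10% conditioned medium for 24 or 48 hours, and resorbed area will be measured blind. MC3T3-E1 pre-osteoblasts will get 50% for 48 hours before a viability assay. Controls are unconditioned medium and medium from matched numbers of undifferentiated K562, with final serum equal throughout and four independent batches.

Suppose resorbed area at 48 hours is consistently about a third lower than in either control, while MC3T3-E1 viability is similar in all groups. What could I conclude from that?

Mature osteoclasts seal onto dentine and excavate it with acid and proteases. Because pits persist, resorbed area records their cumulative work, reflecting both how many cells remain active and how much each removes. Starting with mature cells means you are mainly testing resorption, with little contribution from new osteoclast formation.

Your controls account for the medium, the serum and products of undifferentiated K562. Only the differentiated cells meet PMA, but washing, fresh medium and a tenfold dilution should reduce 1 nM to roughly low picomolar levels or less, too little to be a likely explanation.

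You could therefore conclude that the megakaryocyte-like cells release soluble material that cuts resorption by mature mouse osteoclasts by about a third over 48 hours, and that this activity appears or increases with differentiation. MC3T3-E1 viability is unaffected at five times that concentration, which argues against general toxicity. Counting TRAP-positive cells on the same discs would then tell you whether there are fewer osteoclasts or each is resorbing less.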